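**Interpreting a negative conditional knockout**

An immunologist would naturally assume that a process which survives neutrophil depletion needs no neutrophils. Oxidation-sensitive implants challenge this. They keep degrading after antibodies remove nearly all these cells, yet persist when neutrophils and related cells cannot make oxidants. A small, constantly replenished remnant may be enough.

A neurophysiologist may likewise trust that every grafted human neuron keeps its fluorescent reporter. Some turn it off in the mouse brain, and recordings confined to bright cells possibly undersell the graft's connections. Each investigator has confused a tool's intended reach with its actual reach.

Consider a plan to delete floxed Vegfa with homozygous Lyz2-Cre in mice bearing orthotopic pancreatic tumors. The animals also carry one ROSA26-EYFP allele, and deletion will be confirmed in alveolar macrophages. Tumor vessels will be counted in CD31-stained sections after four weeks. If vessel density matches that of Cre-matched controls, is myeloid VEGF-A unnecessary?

Coverage is verified in one place and relied upon in another, where missed cells could sustain normal function. Tumor myeloid cells retaining Vegfa would resemble the surviving neutrophils, and a real contribution would be denied. The grafts add a complication, since a dark cell may still carry the genetic change.

In mammary tumors, homozygous Lyz2-Cre can label merely a fifth of neutrophils and half of macrophages, while alveolar macrophages are almost uniformly positive. The explanation is unknown and evidence across laboratories is mixed, so for pancreatic tumors this remains a suspicion.

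To settle it, gate tumor populations by surface markers at four weeks and score EYFP against Cre-negative tumor-bearing controls. Sort positive and negative cells, and test genomic recombination at both the reporter and Vegfa. Unless Vegfa deletion is nearly complete within each tumor myeloid population, report its role as unresolved.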